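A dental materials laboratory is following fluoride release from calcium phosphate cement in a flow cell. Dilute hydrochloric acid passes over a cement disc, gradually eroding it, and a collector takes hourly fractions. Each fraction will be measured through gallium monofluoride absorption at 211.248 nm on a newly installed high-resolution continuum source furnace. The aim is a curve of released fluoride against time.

Integrated absorbance can be modeled as A = A_blank + k × c + P, where c is fluoride concentration, k is sensitivity in that matrix and P is overlapping phosphate absorption. Aqueous calibration assumes constant k and zero P. Because erosion changes each fraction's matrix, failures of either assumption can distort the curve.

Both terms depend on temperature. With surplus gallium and modifiers, k climbs steeply until about 1200 °C. At 1600 °C, calcium reduces it by roughly a fifth, probably by atomizing and forming CaF, whose bond is almost as strong as GaF's. P also grows with heat. The best temperature is therefore just sufficient for efficient GaF formation, which leads to this procedure.

1. Supply the reagents. Treat a zirconium-coated platform with palladium–zirconium modifier (5 µg palladium) and 30 µg gallium at 1100 °C. After cooling, introduce 6 µL of sample, a further 30 µg gallium and 20 µg sodium acetate.

2. Preserve c by pyrolyzing around 500 °C, well below the losses above 700 °C.

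3. Most importantly, scan standards and fractions from 1000 to 1600 °C and vaporize just above the maximum, typically at 1300 °C. The magnitudes are not established across instruments, so measure recovery with and without your highest calcium and phosphate levels.

4. Confirm surplus gallium from its line near 211.20 nm. Dense background signals P, whose least-squares removal requires a fluorine-free phosphate reference.

5. Dilute toward 0.1 mg/L, reducing P and acid suppression. A gallium blank of perhaps 0.03 mg/L sets the practical floor. Rerun blanks to detect carryover.

6. Determine k by adding 0.1 mg/L at unchanged dilution, remaining below about 0.4 mg/L. Subtraction gives k = (A_spiked − A_sample)/c_added. With negligible P, c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). Otherwise the answer is high by P/k, so dilute further while structure persists. Omit additions only after many-thousandfold dilution.

7. Multiply by each dilution factor and verify selected fractions with a fluoride electrode, which should agree only if the released fluorine is fluoride.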